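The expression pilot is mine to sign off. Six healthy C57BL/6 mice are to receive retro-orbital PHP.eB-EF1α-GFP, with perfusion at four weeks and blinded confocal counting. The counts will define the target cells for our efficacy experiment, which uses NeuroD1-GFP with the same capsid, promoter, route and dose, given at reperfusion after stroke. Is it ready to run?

I see two substitutions, a different host condition and a different payload. Either can alter which cells express a delivered gene, so matching the vehicle leaves the prediction unsecured.

Healthy mice should show little endothelial labeling. Stroke pushes the reporter's share to about half at a week, while NeuroD1 leaves it near 1%, though the evidence is slim and the mechanism unknown. Our pilot might resemble the therapy by coincidence, while missing its early vascular expression. Merely adding stroke would make me greatly overestimate lasting vessel labeling.

It isn't ready. I need the therapeutic cargo and the disease together in the same animals. I'll add stroke mice receiving NeuroD1-GFP exactly as planned for efficacy, and use healthy and stroke reporter groups as comparisons. We'll take brains at days 3, 7 and 28 and co-stain GFP and NeuroD1 with CD31, NeuN and glial markers.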